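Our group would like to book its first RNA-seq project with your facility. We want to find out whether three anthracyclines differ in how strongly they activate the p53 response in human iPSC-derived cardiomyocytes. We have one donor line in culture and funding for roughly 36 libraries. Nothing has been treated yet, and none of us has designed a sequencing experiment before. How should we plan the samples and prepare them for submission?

I'd use 32 libraries for eight conditions across four independent differentiations: each of the three drugs at two concentrations, vehicle, and 10 µM nutlin-3a as a p53 positive control. Spend the remaining four on a second vehicle well per differentiation, since every comparison depends on that baseline. Differentiations are your biological replicates, and the conclusions will apply to this donor.

First, run a qPCR pilot at about 0.03 to 3 µM for 6 and 24 hours, measuring CDKN1A, MDM2 and FDXR alongside viability. Choose one time and two concentrations shared by all three drugs that induce these genes with little death. A reasonable starting guess is 0.1 and 0.5 µM for 24 hours. High doses can suppress transcription and make a potent drug look weak.

Anthracyclines also evict histones to differing degrees, which may induce p53 targets without p53 and distort your ranking. This may not hold in cardiomyocytes, so check by adding p53 knockdown or knockout to the pilot, confirmed by blotting treated cells. Include etoposide, which damages DNA without evicting histones, so its response should disappear. If anthracycline induction persists, sequence one concentration with and without p53 instead.

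For the main experiment:

- Use cultures of matched age, around day 30, ideally over 85% positive for cardiac troponin T.
- Include every condition in each differentiation, with equal DMSO at 0.1% or less, and protect the drugs from light.
- Allow roughly 500,000 cells per sample, and freeze lysate from spare wells as a backup.
- Extract on columns with DNase treatment, processing each differentiation's samples together.
- Aim for at least 500 ng of RNA at 25 ng/µL or more by Qubit, with an RNA integrity number of at least 8.
- Store at −80°C and submit on dry ice, with a sheet listing tube ID, drug, dose, differentiation and extraction date.

I'd request stranded poly(A) libraries, prepared together, with 25 to 30 million read pairs each. Ribosomal depletion is better if the RNA is partly degraded. For analysis, include differentiation in the model and compare the drugs directly on a p53 target set chosen in advance.

If the pilot shows p53-dependent responses with different kinetics, use two times at one concentration instead. Send us the pilot results before the main treatment so we can confirm the design and submission requirements.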